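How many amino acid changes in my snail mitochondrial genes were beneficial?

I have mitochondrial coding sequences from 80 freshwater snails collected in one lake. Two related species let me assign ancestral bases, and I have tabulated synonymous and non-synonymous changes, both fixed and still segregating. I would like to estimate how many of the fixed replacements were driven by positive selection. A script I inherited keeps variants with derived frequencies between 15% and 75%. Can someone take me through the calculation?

Best answer: Check that upper cutoff before running the script. Animal mitochondria generally do not recombine, so a sweep carries along any weakly deleterious mutations on the winning molecule and can fix them. High-frequency polymorphisms record this relaxed constraint. If you discard them, harmful passengers tend to be counted as adaptations.

The McDonald–Kreitman estimate is a = kA − kS × PA/(PS + 1), where k counts fixed differences, P counts polymorphisms in your window, and A and S mean non-synonymous and synonymous. Choose the window as follows.

1. Count the variants, pA(i) and pS(i), carried by exactly i snails.
2. Group them as low (below 15%), medium (15–75%) or high (above 75% but unfixed).
3. For each group, calculate R = ΣpA/(ΣpS + 1). Also calculate WA and WS, the means of i × pA(i) and i × pS(i) over every i in the group, including zeros.
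4. Compute D1 = R(low) − R(medium), D2 = WA(medium) − WA(high), and D3 = 2WA(high) − WA(medium) − WS(high) × R(all polymorphisms).
5. Bootstrap whole sequences, taking percentile intervals for D1 and bias-corrected accelerated intervals for the others.

If D1 is clearly positive and sweeps occur, include every unfixed variant at or above 15%. D1 alone shows only susceptibility to hitchhiking, so check that the 15–75% estimate is positive. The benefit is less certain if D3 is also large.

If D1 is near zero, D2 negative and D3 positive, keep 15–75%. Competing beneficial mutations are lingering at high frequency and would depress your estimate.

If D2 is strongly negative and D3 is zero or negative, background selection dominates, whatever D1 says. Both windows can underestimate heavily, so consider asymptotic MK extrapolation, which corrects for deleterious but not beneficial polymorphisms.

Report both windows with their counts. These rules come from fully linked, constant-size simulations and give only directions of bias. A bottleneck in your lake might mimic competition among beneficial mutations.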